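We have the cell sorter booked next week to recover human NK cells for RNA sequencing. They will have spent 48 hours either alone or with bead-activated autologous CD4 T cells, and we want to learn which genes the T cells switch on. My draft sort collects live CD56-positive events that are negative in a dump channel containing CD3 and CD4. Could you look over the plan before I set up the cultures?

Replace the dump channel with a label applied before the cells meet. NK cells can pick up CD3 from activated T cells and become CD4-dim. Your draft could send a substantial share to waste, probably including the contacted cells whose transcripts interest you most. No later analysis can recover them.

1. Verify the purity of the NK preparation, because stray T cells will be labelled too.
2. Incubate it with 5 µM CFSE for 10–15 minutes at room temperature, quench, and wash well. Use this batch for both arms.
3. Keep unlabelled NK cells to test for dye effects, and unlabelled T cells to position the gate.
4. On sorting day, break up conjugates with EDTA and pipetting.
5. Collect live CFSE-positive singlets, confirming CD56 expression. Record CD3 and CD4 in separate channels, avoiding FITC, without rejecting CD3-positive or CD4-dim cells.

Attached T cells would contaminate your RNA, so tighten the singlet gate if wide-pulse events with full T cell brightness remain. The loss at 48 hours is uncertain, so measure it in a pilot culture.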